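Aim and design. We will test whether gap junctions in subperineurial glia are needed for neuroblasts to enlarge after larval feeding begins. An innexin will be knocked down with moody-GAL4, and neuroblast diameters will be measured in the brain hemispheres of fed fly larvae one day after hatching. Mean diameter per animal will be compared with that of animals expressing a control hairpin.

Assignment to cell type. The diameter comparison tests for an effect but cannot locate it. In this tissue and at this age, the driver's labeling covers most subperineurial glia and just under half of neuropil glia. If, as is likely, the hairpin is expressed in both, either is a candidate origin for a defect.

Expression counts. Before analyzing diameters, we will stain driver-plus-nuclear-reporter larvae for Repo, matching the knockdown animals in age, food and temperature. A scorer blind to the reporter will classify every Repo-positive nucleus in ten hemispheres anatomically. We will tabulate the percentage labeled within each subtype and the percentage of all labeled cells that are subperineurial.

Follow-up. If a GAL80 line can be verified to block expression in neuropil glia while leaving subperineurial expression intact, we will repeat the knockdown with it. Persistence of the defect will count as support for a subperineurial role.

Reporting rule. Without that separation, we will attribute any defect to the driver-expressing cells collectively and list each subtype with substantial labeling.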